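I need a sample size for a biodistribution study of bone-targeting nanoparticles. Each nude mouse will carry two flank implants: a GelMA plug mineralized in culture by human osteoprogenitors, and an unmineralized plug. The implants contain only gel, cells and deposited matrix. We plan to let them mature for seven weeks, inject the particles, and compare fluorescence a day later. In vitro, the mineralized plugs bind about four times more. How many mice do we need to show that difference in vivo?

Change the injection date before calculating group size. Without an osteoinductive factor, cultured mineral in these subcutaneous gels can be largely resorbed from about week 5. At week 7 you could be comparing two mineral-free plugs and wrongly conclude that targeting failed. More mice would not fix that.

Inject at about week 2 and finish all collection by week 3. Scan each animal just before dosing to confirm that its target is there. If seven weeks is essential, add BMP-2 at implantation, accepting that the mineral may then be partly host-made.

The timing rests on limited evidence, so run a small pilot with weekly CT through week 5, a fixed threshold and a hydroxyapatite phantom. Multiply mineralized volume by mean mineral density, divide by each plug's baseline content, and choose a date before that fraction drops substantially.

Then dose a few mice on that date to estimate the standard deviation, s, of the within-mouse differences. For 80% power at two-sided 5% significance, start from n = 8(s/d)², where d is the smallest worthwhile difference, and add about two mice.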